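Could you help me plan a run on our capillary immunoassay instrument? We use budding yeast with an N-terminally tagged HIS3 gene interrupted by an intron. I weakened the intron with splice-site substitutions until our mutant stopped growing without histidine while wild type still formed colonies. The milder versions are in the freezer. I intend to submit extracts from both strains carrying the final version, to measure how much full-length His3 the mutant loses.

Submit the milder versions too, and choose the reporter for protein measurement by its wild-type peak. A trace of His3 can support colonies while remaining below an instrument's detection limit. Your final version could therefore give two nearly flat traces and understate the defect.

Put the original intron, the milder versions and the final version into both strains. Test each for growth, and prepare extracts from cultures supplied with histidine. Keep the weak version for the plate figure. For the capillary assay, take one whose wild-type peak is well above background, within the linear range, and clearly reduced in the mutant. Both strains may well grow with that version. You will have to find it by measurement, since the substitutions alone cannot tell you what your instrument will detect.

Include the efficient original in every run as a detection control. If it works but a test pair shows no full-length peaks, move to a stronger version. If the final version already gives a clear wild-type peak, it can serve both purposes. Present the whole series together.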